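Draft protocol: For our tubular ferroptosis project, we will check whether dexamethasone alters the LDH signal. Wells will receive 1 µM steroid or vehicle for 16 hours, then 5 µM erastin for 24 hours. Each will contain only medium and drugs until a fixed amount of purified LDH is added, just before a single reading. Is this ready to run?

Comments: One reading after a long treatment can miss an effect that comes and goes, much as a late pupil measurement misses a brief constriction to a motion illusion. In tubular cultures, dexamethasone can switch from increasing erastin-induced death at 16 hours to reducing it at 24, probably because iron storage by ferritin overtakes glutathione loss.

That switch requires living cells with receptors and protein synthesis. These wells have none, and the enzyme meets the steroid only at the assay. This is a test of chemical interference, which one reading answers. Go ahead:

1. Prepare matched steroid and vehicle wells.
2. Add equal LDH, within the kit's linear range.
3. Read once, subtract the usual blanks, and compare signals.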